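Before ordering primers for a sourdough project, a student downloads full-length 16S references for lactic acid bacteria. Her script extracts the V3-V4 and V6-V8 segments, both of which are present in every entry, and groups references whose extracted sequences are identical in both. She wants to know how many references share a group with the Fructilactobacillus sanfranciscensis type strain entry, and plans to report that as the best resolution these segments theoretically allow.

**1. Which detail determines the analysis?**
She is comparing database sequences directly, with no reads or fitted abundances.

**2. Could either segment alone give a smaller group?**
No. That can happen when a mixture model fits real read counts and recruits references to explain PCR bias or sequencing errors. Under exact matching, a second segment can only split a group or leave it intact.

**3. What should she do?**
She should count the references identical to her target in both segments and report that number as the theoretical limit, just as she planned.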